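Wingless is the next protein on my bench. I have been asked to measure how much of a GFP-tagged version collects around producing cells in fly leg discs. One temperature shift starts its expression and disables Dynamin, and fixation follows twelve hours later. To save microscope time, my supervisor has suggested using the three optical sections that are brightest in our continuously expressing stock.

Those sections show where protein ends up after days of production, which may be a poor guide to mine. Hedgehog is my warning: under a block it accumulates basally after constitutive expression, but forms apically biased puncta with no basal buildup when freshly induced. I cannot assume Wingless does likewise, so I will block both stocks and scan their entire depth, including the lumen, at 0.5 µm intervals. Uninduced discs will define background. Only after viewing the newly induced discs in XZ will I decide which levels to feature.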